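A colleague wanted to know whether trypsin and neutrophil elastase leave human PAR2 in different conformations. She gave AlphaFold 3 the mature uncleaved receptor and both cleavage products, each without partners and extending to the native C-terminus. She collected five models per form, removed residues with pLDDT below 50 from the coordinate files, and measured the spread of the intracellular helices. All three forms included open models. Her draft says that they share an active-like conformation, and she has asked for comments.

The conclusion is premature, because the uncertain residues were removed after they could influence the structure. AlphaFold 3 can thread the disordered C-terminal tail into the site used by G protein or arrestin. Acting as a stand-in partner, it could make all three forms look open and conceal their differences. The confidence filter would erase the evidence while preserving the bias.

She should return to the unfiltered files, count models with an inserted tail, and see whether they are wider than the others. How often this happens, and how far the helices move, have not been quantified.

The essential repair is to shorten the submitted sequence and predict again. Known structures and the pLDDT drop will locate a boundary just past helix 8. She should verify that the helix remains folded and that a second, nearby boundary behaves similarly.

Each form needs its own run with that common endpoint, its correct N-terminus, and no signal peptide. Twenty seeds with five models apiece will give 100 per form. She should note whenever the N-terminus occupies the ligand pocket, including partial docking in the uncleaved receptor.

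For every model, she should take two intracellular Cα distances, such as generic positions 3.50 to 6.36 and 5.58 to 8.47, and two spanning the ligand pocket. Each pair belongs on a two-dimensional histogram with experimental active and inactive structures marked.

Comparison with equally large full-length ensembles comes next. Lost opening implicates the tail. The receptor need not close, however, since N-terminal docking or training bias may keep it open.

Finally, comparing the three truncated ensembles addresses her original question. Any difference is a proposal to test with recruitment assays or conformational sensors, since the fraction of open models is not the fraction of open receptors in a membrane.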